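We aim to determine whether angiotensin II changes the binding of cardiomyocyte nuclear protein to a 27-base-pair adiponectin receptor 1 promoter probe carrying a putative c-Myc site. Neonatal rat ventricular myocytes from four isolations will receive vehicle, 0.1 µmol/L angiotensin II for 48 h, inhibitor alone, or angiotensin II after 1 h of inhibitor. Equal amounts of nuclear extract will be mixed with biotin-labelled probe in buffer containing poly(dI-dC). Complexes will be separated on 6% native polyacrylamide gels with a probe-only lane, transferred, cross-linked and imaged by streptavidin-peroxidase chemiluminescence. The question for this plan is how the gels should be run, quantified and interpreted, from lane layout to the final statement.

A gel shift is easiest to read with purified protein, where only one species can bind and only the probe gives a signal. Your crude extract contains many DNA-binding proteins, so some could stick regardless of sequence. Excess poly(dI-dC) should absorb most of that, and competition lanes will show what remains. Other E-box proteins, such as USF, can bind specifically, but that limits naming the protein without undermining your question about binding to the probe.

Cardiomyocytes are also rich in mitochondria, whose biotin-containing carboxylases can contaminate nuclear extracts and bind streptavidin. To mislead you, they would have to transfer to the nylon and run with your complex at comparable intensity. That is unlikely to dominate, and an extract-only lane settles it.

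Run each isolation on one gel, with probe alone followed by vehicle, angiotensin II, inhibitor alone and the combination. Using the extract with the strongest binding, add lanes for extract without probe and for roughly 100- to 200-fold unlabelled wild-type and site-mutated competitor. Start with about 5 µg protein and 20 fmol probe, bind for 20 minutes, and use a cool, pre-run gel in 0.5× TBE at about 100 V, keeping the free probe on the gel and in excess.

Quantify the background-subtracted complex on unsaturated exposures within a range where signal follows extract amount. Analyse log intensities with isolation as a block, testing angiotensin II against vehicle and whether that effect shrinks when the combination is compared with inhibitor alone. A band removed by wild-type but not mutant competitor is site-dependent.

Your final statement should say that 48 hours of angiotensin II increased, decreased or did not detectably change nuclear protein binding to this probe in vitro, giving the fold change, confidence interval and inhibitor effect. Naming c-Myc would need a supershift, and claiming promoter occupancy would need chromatin immunoprecipitation.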